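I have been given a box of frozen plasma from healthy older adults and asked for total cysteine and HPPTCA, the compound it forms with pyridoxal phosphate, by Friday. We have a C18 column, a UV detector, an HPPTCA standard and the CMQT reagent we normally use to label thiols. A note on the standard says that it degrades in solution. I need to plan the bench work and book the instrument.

That note makes me want to ice everything and inject at once, but doing so would cost me most of the HPPTCA signal. Its sulfur is tied up in a ring, and spare CMQT captures it only gradually after the acid goes in. The peak needs about five hours at room temperature and is then good for at least 48. Cysteine would look much the same either way. I will therefore prepare in the morning and book the HPLC for the evening.

Only the unlabelled stock needs haste. I will keep it dark at 4 °C and use it within four hours to spike pooled plasma at 1–100 µM.

Each tube, calibrators included, gets 50 µL of plasma, 50 µL of 0.2 M phosphate at pH 7.4 and 5 µL of 0.25 M tris(2-carboxyethyl)phosphine. After 15 minutes I add 10 µL of 0.1 M CMQT, and five minutes later 10 µL of 3 M perchloric acid.

Then the rack stays on the bench for five hours. I will put a sign on it so that nobody refrigerates it, and I will leave the acid and spare reagent as they are.

Afterwards I spin for ten minutes at 12,000 × g and 4 °C, and queue the supernatants at room temperature. The C18 run uses 0.1 M trichloroacetic acid at pH 1.7, with acetonitrile rising from 11 to 40% in eight minutes. At 355 nm, HPPTCA should come out before the aminothiols. I will read its height against the calibrators, corrected for the pool's native signal.

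Five hours is just one laboratory's figure, so my first job is to inject a practice preparation hourly and once more the day after. The real samples will go on only at times when that curve is flat.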